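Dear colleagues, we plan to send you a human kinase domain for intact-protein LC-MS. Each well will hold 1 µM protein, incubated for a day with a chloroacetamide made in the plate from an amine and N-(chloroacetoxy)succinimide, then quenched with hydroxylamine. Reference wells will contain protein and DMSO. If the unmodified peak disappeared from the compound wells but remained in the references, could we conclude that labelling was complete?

Thanks for asking. Your test wells receive a whole reaction mixture, while your references receive clean solvent. Bystanders in a crude sample can silence a measurement that works perfectly on clean controls. Veterinary laboratories see this when inhibitors in nasal swab extracts make infected sheep test negative by PCR.

In your wells I would suspect hydroxylamine. It causes signal loss with certain deubiquitinases, probably by destabilising them, even when a close homologue is fine. We don't know whether your kinase is susceptible, but if so, inactive compounds would look like complete labellers. You need to see the expected adduct appear.

Please first send protein incubated for the full day with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures. Sensitivity should show as lower absolute signal in both hydroxylamine samples. In that event, screen unquenched if that blank remains mostly unmodified. Add reagent-only wells, disqualify multiple labelling, and send purified hits for confirmation.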